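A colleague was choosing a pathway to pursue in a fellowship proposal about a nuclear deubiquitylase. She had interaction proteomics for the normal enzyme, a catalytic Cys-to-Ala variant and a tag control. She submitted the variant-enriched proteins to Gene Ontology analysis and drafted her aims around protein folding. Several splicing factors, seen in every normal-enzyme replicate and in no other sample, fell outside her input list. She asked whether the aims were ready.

The splicing factors that bind only the normal enzyme are candidate substrates, and the pathway analysis never saw them. A Cys-to-Ala variant can lose real substrates, probably by holding free ubiquitin where they would bind, so requiring variant enrichment may have misdirected the proposal.

She should compare each bait with the tag control, accept proteins enriched twofold at a 5% false discovery rate in either comparison, and rerun Gene Ontology on that combined set. Because the mechanism rests on little evidence, she should also blot for variant-specific free ubiquitin and test a splicing factor for deubiquitylation before committing.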